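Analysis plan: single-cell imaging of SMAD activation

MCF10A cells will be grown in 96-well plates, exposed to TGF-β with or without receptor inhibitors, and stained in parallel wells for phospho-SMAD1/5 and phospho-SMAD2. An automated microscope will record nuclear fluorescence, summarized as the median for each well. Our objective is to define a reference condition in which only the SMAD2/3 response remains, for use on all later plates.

The candidate reference will be 1 µM LDN-193189 combined with SB-431542, titrated through 0.125–0.25 µM. LDN-193189 by itself will be labeled a partial block, since it extinguishes BMP-induced SMAD1/5 phosphorylation but leaves some of the TGF-β-induced signal. We will therefore not treat dim nuclei in those wells as background or use them to set a negative threshold.

Cells will be fixed at the response peak, expected at about 60 minutes. Each plate will carry ligand-free wells and TGF-β wells containing vehicle, either inhibitor, both, or 10 µM SB-431542. BMP4 wells with and without LDN-193189 will demonstrate drug activity only.

For each stain, we will subtract the ligand-free value from the inhibitor value, then divide by the difference between the TGF-β vehicle value and the ligand-free value. The residue left by LDN-193189 is not well quantified, so we will estimate it this way too.

We will accept the lowest combined dose that scores approximately zero for phospho-SMAD1/5 and close to one for phospho-SMAD2, provided that companion qPCR shows sharply reduced ID1 and ID3 induction with JUNB induction preserved.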